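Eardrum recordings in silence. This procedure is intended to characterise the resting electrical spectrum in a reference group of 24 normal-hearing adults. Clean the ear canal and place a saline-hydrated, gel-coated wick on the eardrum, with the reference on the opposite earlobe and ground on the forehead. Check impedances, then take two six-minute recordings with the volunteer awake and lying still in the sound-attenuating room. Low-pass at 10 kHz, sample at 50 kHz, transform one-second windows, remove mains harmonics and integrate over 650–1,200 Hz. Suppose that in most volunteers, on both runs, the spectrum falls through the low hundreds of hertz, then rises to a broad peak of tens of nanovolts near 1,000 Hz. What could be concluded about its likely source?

Your electrode sits close to the cochlea, and the auditory nerve is active even in silence, with tens of thousands of fibres firing spontaneously, many at tens of spikes per second. Each spike contributes a tiny biphasic waveform lasting about a millisecond. When these occur independently their powers add, so the summed spectrum takes the shape of the single-spike spectrum, with a broad maximum near 1 kHz. That frequency reflects spike shape, and doesn't imply firing at 1,000 per second or an origin at the cochlea's 1 kHz place.

Muscle is the main biological alternative, since your montage can pick up jaw and neck activity. However, surface muscle signals are strongest in the tens to low hundreds of hertz and decline above that. They could explain your falling portion, but would need a very unusual spectrum to produce a second rise in most still volunteers.

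Equipment noise also deserves thought at this amplitude. A wick of around 20 kΩ would generate roughly 18 nV per root hertz of thermal noise, so it could be a substantial part of your floor. But thermal noise is flat, electrode noise generally falls with frequency, and mains harmonics form narrow lines. None naturally makes a broad hump, and your 10 kHz filter is too far away to shape one. A recording through a dummy load of similar impedance would be a cheap check for an unexpected instrumental peak.

You could reasonably conclude that the peak most likely reflects summed spontaneous auditory nerve activity, giving you a reproducible reference feature in normal-hearing adults. The anatomical assignment remains an inference, since silent recordings alone cannot exclude a contribution from neighbouring vestibular fibres or other nerves. Showing that the peak changes with sound, or is absent in ears lacking auditory nerve function, would strengthen it.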